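This method is for testing whether pericytes raise the transendothelial electrical resistance (TEER) of iPSC-derived brain endothelial cells on filters. Replating freshly differentiated cells without the ROCK inhibitor Y-27632 roughly halves peak monoculture TEER, and resistance declines within days instead of staying high for a week. Pericytes in the lower chamber restore the peak, but give no detectable gain in inhibitor-treated monolayers. Omitting the inhibitor therefore turns little or no pericyte effect into a doubling. The weaker monolayers are still confluent and their junction staining looks normal, so neither feature validates the control.

The inhibitor improves attachment and spreading, and the pericyte gain probably reflects repair of plating stress, although both treatments could instead be tightening the barrier toward the same ceiling. Pericytes act here through the medium, and pericyte-conditioned medium gives a similar gain.

Plate the cells on collagen IV/fibronectin-coated filters with 10 µM Y-27632, and remove it after 24 hours. One way to start co-culture is to move the inserts over pericytes at that point, keeping all groups in endothelial medium. Use one pericyte per five endothelial cells, a ratio that fully restores peak TEER in inhibitor-free monolayers. Keep pericytes off the endothelial seeding surface, where plating them first or simultaneously at that ratio cuts TEER by about 90%.

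To learn whether a pericyte benefit depends on plating conditions, split one cell pool into four groups, with and without inhibitor and with and without pericytes, and read TEER daily for a week. Report a gain that disappears with inhibitor as dependent on plating conditions, and treat one that persists as further barrier enhancement.

This pattern holds for TEER over the first week in fresh cells from at least one iPSC line, paired with mesoderm-derived pericytes. With thawed cells or other iPSC lines, include the inhibitor anyway as a cheap precaution. With neural crest-derived pericytes, primary or immortalized endothelium, or readouts such as transcytosis, run the four-group comparison before committing to a large study or dropping pericytes from the model.

Omitting the inhibitor is right when recovery of a weak barrier is itself the subject, with an inhibitor-treated monoculture alongside as the reference. Otherwise, plate every group with Y-27632 for the first 24 hours and judge pericytes against that control.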